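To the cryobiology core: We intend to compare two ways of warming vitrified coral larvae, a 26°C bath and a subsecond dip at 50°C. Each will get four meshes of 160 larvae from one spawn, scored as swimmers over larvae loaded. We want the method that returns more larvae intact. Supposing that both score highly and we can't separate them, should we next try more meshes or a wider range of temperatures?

Before either, look at what your score rewards. It gives one point to anything that swims, however much of the original is there. When damage can produce several viable parts, such a score may rise with damage, and replication only makes the misleading figure more precise.

Vitrified coral larvae can apparently break into pieces that look and move like small larvae. One warming method could thus return mostly whole animals, and the other a similar number of pieces from fewer animals. You would call it a tie and might adopt the more destructive one.

What to try next is a size comparison, because the count alone can overstate survival under both methods. Keep untreated and cryoprotectant-only siblings of matching age. A day after warming, count just the normally shaped, directional swimmers. Send us an unbiased sample of about 100 from each method and each control, and we will estimate volumes from calibrated photographs. Compare the histograms, and report each yield with its median volume relative to untreated larvae. If the yields are equal, favour the method whose swimmers are nearer control size, and treat any yield with reduced volumes as a ceiling on survival.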